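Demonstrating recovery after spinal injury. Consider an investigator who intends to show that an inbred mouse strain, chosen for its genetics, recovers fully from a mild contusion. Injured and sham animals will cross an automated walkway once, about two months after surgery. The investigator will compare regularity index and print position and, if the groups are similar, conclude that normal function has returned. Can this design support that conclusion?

It cannot do so alone, because similarity is informative only when the measures can reveal the injury. In A/J males eight weeks after mild contusion, both can miss a deficit that remains evident in Basso Mouse Scale scores. The shams themselves score poorly, which probably masks the change in print position and possibly that in regularity.

In an unfamiliar strain, check for this risk before selecting outcomes. Record at least three uninterrupted crossings, with speeds, from each of a few unoperated mice, ideally beside C57BL/6. Repeat in shams at the intended test time. Regularity of 80–90% or more with C57BL/6-like print positions makes masking unlikely, though it does not guarantee sensitivity. Poor scores at matched speeds, with correctly labelled prints, indicate a strain difference.

For A/J, include four-paw support and girdle support, the time on both forepaws or both hindpaws alone. For other strains with poor baselines, try these first and confirm that they distinguish injury. Use same-strain shams, check differences against speed, and withhold a claim of full recovery while support or Basso scores show a deficit.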